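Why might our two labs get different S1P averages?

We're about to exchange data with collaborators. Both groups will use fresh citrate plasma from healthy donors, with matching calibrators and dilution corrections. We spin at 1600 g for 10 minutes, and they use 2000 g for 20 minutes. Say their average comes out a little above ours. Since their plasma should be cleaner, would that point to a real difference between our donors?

Best answer: The spin alone could explain it. In samples like yours, a long, hard spin can give slightly more S1P than a moderate one that clears most platelets. Not every lab sees this, so run several donors' fresh blood through both protocols, measuring platelets and S1P. If your plasma retains many platelets, re-spin it after separation and before freezing (15,000 g, 10 minutes), then compare again. Otherwise, keep your prompt spin. Multiply their average by the geometric mean of the paired ratios, yours over theirs, before attributing any gap to donors.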